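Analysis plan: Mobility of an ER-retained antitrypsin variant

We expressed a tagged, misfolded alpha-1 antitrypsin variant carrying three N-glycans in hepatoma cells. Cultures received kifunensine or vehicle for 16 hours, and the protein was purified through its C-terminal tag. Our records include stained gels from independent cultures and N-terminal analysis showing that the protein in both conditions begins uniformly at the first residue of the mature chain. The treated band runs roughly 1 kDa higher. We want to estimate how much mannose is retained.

Shifts like this arise because class I mannosidases remove mannose from glycoproteins that linger in the ER. Kifunensine blocks these enzymes, and each residue spared leaves the protein 162 Da heavier.

That reading becomes uncertain when a protein loses its signal sequence slowly. Overexpressed EDEM1, for instance, can still lag behind its control after prolonged treatment and N-glycan removal. Delayed cleavage is one unproven explanation, and it would add a similar mass of about 2–4 kDa. Here, the protein starts at the mature N terminus in both conditions, so the signal sequence is gone. We will use the ordinary glycan interpretation, with no need for membrane extraction or further cleavage tests.

1. We will use gels on which control and treated samples occupy adjacent, similarly loaded lanes, since distortion and overloading can move a band's center.
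2. For each gel, we will fit the logarithm of marker mass against migration distance over the range surrounding the protein.
3. We will convert band centers to apparent masses and subtract the control value from the treated value for each culture pair.
4. We will report the mean difference and its spread across independent cultures.
5. We will compare that mean with the expected range. Three glycans keeping one to four additional mannoses each would gain about 0.5–1.9 kDa.
6. We will divide the mean by 0.486 kDa, the mass of one mannose on each of three glycans. A difference near 1 kDa corresponds to about two residues per glycan.

The report will attribute the slower migration to retained mannose. It will present the count as an approximate average, because gel mobility is an imperfect measure of glycan mass and does not distinguish the individual sites.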